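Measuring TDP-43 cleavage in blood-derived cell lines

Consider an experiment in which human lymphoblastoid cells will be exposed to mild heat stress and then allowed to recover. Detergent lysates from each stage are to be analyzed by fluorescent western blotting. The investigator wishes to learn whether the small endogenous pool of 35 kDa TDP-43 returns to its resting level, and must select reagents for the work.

A clear full-length band does not guarantee fragment detection. In SH-SY5Y RIPA lysates, Abcam ab57105 and Proteintech 10782-2-AP both recognize intact TDP-43, but only ab57105 reliably reveals the faint 35 kDa band. It is therefore the starting choice, although the evidence is sparse, findings vary across laboratories, and lymphoblastoid cells need their own check.

Probe replicate resting, stressed and TDP-43 knockdown lanes with each antibody, and examine them overexposed. Adopt an antibody whose 35 kDa band is measurable at rest and diminishes with knockdown. Should neither qualify, describe the fragment as undetected, not absent.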